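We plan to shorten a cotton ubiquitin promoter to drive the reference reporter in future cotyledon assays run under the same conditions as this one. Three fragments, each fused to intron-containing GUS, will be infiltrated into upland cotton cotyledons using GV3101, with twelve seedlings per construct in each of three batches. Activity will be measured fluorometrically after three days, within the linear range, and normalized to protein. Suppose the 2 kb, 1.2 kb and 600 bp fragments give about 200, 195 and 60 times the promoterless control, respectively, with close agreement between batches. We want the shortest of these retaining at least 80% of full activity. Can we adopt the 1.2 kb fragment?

The 1.2 kb fragment gives 195/200, or about 98%, of full activity, while the 600 bp fragment gives 30%. Subtracting background barely changes either figure. The cutoff is 160 times the control, so I would need a relative error of about 18% to have put the 1.2 kb fragment on the wrong side. With 36 seedlings per construct and close agreement across three batches, chance is an unlikely explanation.

Could something besides promoter activity make the two longer fragments look alike? Agrobacterium can express reporters from plant promoters, but it cannot splice the GUS intron, so bacterial enzyme is not a credible source. Endogenous activity and tissue fluorescence are covered by the promoterless control, and that shared denominator cancels when I compare fragments. A ceiling in the fluorometric assay could hide a difference, but the measurements are within the linear range.

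Delivery could vary between cultures or cotyledons. However, the strain is the same, an 800 bp difference in T-DNA length should have little effect on transfer, and haphazard infiltration differences would be unlikely to reproduce the same near equality three times. Infiltration itself can alter protein content and stress signaling, but all constructs receive that treatment, as will the future samples.

The deletion might have removed elements that matter in other tissues, under other stresses or in stable transformants. That would concern me for a general-purpose promoter, but the intended use is this same cotyledon assay under the same conditions, so I have measured the activity that matters. The true minimum may lie somewhere between 600 bp and 1.2 kb, but the choice is only among these three.

On these results there is little risk that the 1.2 kb fragment falls below 80% of full activity, and I would adopt it without further testing.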